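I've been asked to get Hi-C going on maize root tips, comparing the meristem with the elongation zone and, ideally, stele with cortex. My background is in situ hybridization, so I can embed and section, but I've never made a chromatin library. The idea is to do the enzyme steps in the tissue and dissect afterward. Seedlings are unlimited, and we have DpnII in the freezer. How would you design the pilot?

I'd first test whether DpnII can work inside the tissue, because cell walls are a serious barrier, and use nuclei from predissected zones as both benchmark and fallback.

1. Vacuum fix tips from three-day seedlings in 1% formaldehyde for 15 to 20 minutes, then quench with 0.15 M glycine. Skip your usual long fixation and paraffin.
2. Embed in agarose and cut longitudinal vibratome sections at about 10, 20 and 50 µm. Restriction digestion can be poor above 10 µm in fixed animal tissue, but roots may differ, hence the series. If the thinnest fall apart, try cryosections or extend the 1% fixation toward four hours at 17°C. Set zone boundaries by cell length, excluding the cap.
3. In parallel, dissect zones from 50 to 100 roots, chop and filter, aiming for several hundred thousand nuclei each.
4. Treat both with 0.5% SDS at 62°C for five minutes, also trying 1.2% at 65°C for an hour on spare sections to improve access. Quench with Triton, and digest overnight with 100 U DpnII in its own buffer.
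5. Check cutting by gel and qPCR across three sites against undigested controls, aiming for at least 70%. After biotin fill-in, stain some sections with fluorescent streptavidin to see whether interior nuclei label.
6. Ligate and make duplicate libraries from passing conditions, then sequence a few million pairs each. Expect substantial mapping losses from maize repeats.

If even your thinnest usable sections digest poorly, dissect first and use nuclei. Start with the two zones and add stele versus cortex later, since they separate much more easily in older tissue than in the meristem.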